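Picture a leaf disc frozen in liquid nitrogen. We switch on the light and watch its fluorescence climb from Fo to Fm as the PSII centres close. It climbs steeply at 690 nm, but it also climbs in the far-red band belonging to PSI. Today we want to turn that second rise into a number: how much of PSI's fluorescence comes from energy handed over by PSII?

Before choosing a detector wavelength, measure R, meaning Fv/Fm, at 690 nm and across 730–780 nm, along with the Fm spectrum. Why? PSII's own emission imitates transfer, and its long tail outlasts the PSI band. Going redder helps only until about 750 nm, then contamination grows again. So detect where R is lowest.

Even there, some PSII light remains. Write its share as γ = (a + bλ)/Fm(λ), and fit R(λ) = γR690 + (1 − γ)RI for a, b and RI, pure PSI's ratio. Your transferred fraction is (R/R690 − γ)/(1 − γ).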